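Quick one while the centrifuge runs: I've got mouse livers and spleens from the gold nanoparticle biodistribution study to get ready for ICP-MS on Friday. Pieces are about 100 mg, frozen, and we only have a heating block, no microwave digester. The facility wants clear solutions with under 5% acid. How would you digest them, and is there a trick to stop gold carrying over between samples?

Use nitric acid followed by HCl, since nitric alone won't dissolve gold. A heating block is fine. Work in a fume hood with trace-metal acids and loosely capped tubes.

1. Weigh each piece into a polypropylene digestion tube, add 0.5 mL concentrated nitric acid, and leave for an hour or overnight.
2. Ramp to 90 °C and hold for about two hours.
3. Cool, add 0.2 mL of 30% peroxide dropwise, and reheat for 30 minutes. Repeat if cloudy, as fatty liver often is.
4. Cool, add 1 mL concentrated HCl, and heat at 70 °C for an hour.
5. Make up to 50 mL, giving about 3% acid by volume. Redigest any residue, because filtering can lose gold.

For carryover, rinse for a minute or two between samples with about 0.5% thiourea in 2% HCl, or cysteine if the facility prefers. Run controls and low samples first, with blanks after high ones. Liver and spleen can be very high, so try a hundredfold dilution in the same acid first.

Match the standards to that acid mix, and include a reagent blank and untreated tissue spiked with your particles to check recovery.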